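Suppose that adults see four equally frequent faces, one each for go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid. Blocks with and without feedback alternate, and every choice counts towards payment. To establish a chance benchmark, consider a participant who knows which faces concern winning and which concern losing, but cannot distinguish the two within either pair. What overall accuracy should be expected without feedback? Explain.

Removing visible consequences can change a person's willingness to act, possibly through caution or a diminished sense of control. In this task it can suppress pressing mainly for loss cues, raising measured Pavlovian bias by roughly 40% even as overall accuracy improves. Interpreting that bias would require all four conditions.

To move the benchmark, though, the shift would have to gain more correct answers than it costs, or the reverse. This participant treats both faces in a pair alike, and they are equally frequent. If the probability of pressing for loss cues is p, go-to-avoid accuracy is p and nogo-to-avoid accuracy is 1 − p. These average one half whatever p becomes, and the win pair behaves likewise.

The bias may well grow, but expected overall accuracy remains 50%. Use the ordinary chance benchmark without correction.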